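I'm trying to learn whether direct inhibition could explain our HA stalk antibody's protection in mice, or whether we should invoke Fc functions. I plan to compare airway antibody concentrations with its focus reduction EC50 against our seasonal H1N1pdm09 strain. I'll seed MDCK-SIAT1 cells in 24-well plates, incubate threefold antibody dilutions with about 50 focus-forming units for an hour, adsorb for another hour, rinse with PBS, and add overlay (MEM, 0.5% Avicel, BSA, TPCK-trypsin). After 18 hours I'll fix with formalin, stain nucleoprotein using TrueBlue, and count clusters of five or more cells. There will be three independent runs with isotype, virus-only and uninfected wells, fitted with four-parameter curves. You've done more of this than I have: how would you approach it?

The comparison with airway concentrations depends on which kinds of direct inhibition can lower the focus count. A stalk antibody bound during preincubation can travel with the virion into the endosome and block fusion, so the assay should detect that activity even though attachment is unaffected.

However, stalk antibodies can also act later, by hindering cleavage of newly made HA0, impairing release, or obstructing neighbouring neuraminidase. None of these requires Fc effector functions. The PBS rinse removes free antibody, and the overlay as described contains none, so any virus that gets in then spreads unopposed for 18 hours. In the mouse airway, antibody is present throughout. An antibody that blocks entry weakly but spread strongly would therefore give a high EC50, just like one that depends on Fc functions. The isotype and virus-only wells cannot separate these possibilities.

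Other concerns carry less weight. Trypsin could degrade antibody, but intact IgG is fairly resistant at usual culture concentrations. Residual antibody is unlikely to mask the stain, because detection targets nucleoprotein. MDCK-SIAT1 cells suit this virus, and about 50 foci should be countable under Avicel. The five-cell threshold does matter once spread is inhibited, since shrunken foci will drop out of the count, but that reflects real inhibition provided it is not interpreted purely as blocked entry.

I would make one change: run parallel wells with each antibody dilution, and the matching isotype, maintained in the overlay, and use that EC50 for the airway comparison. The original wells then show the contribution of entry blockade. I am fairly confident that the washout design alone risks understating direct inhibition, although the gap for this antibody could be small. Airway levels well above the continuous-exposure EC50 would make direct inhibition plausible, while levels well below it would favour an Fc contribution without proving one.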